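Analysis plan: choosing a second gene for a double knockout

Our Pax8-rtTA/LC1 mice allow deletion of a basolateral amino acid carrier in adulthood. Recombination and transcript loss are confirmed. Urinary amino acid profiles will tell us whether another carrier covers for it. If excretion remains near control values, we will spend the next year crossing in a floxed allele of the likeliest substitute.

Normal urine could simply reflect leftover carrier, which can persist in cortex for weeks after its transcript disappears. The breeding decision will therefore use urine from days 35–36, following doxycycline on days 0–10 and a booster on days 28–30. Each genotype will eat either 18% or isocaloric 40% casein from day 28, since ordinary intake may never exceed reserve capacity.

We will consider redundancy only once membrane blots of separately dissected cortex show roughly 90% depletion in those same animals. Because this schedule has limited support, we will reserve a later collection.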